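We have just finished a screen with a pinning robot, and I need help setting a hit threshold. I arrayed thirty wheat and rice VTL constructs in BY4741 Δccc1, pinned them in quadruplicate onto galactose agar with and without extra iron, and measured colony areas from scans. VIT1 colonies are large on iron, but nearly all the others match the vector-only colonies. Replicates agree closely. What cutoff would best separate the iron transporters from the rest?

No cutoff can make that separation safely on these scans. A functional VTL may produce colonies no larger than the vector control in BY4741, even though it would rescue in DY150, which descends from W303. Your quadruplicates would agree perfectly well in that case, because each has the same host.

Rebuild the array in DY150 Δccc1, including every construct that scored as negative. On each plate, distribute vector-only mutant, VIT1-expressing mutant and vector-only DY150 parent colonies, plus an established rescuing VTL if you have one. Pilot the iron level with these controls, starting at 5 mM FeSO4 and adjusting until they separate cleanly after pinning. Check that everything grows without extra iron. For each construct, divide colony area on high iron by area without it, and call hits where that ratio reproducibly exceeds the range of the vector-only mutant. Do not demand wild-type size.

Support for the background effect is narrow, and comparing your two arrays will tell you how much it matters for cereal VTLs. Until then, list the current negatives as unresolved.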